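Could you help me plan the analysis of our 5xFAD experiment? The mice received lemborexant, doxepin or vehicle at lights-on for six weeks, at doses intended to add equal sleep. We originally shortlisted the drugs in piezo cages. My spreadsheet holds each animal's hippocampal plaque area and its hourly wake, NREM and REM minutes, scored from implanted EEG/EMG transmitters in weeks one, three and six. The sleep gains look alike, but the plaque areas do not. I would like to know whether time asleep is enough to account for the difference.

You can compare these groups in the usual way. An apparent match between sleep drugs is doubtful when it rests on piezo scoring, which can count a still, sedated animal as asleep more often under one drug than another. Your minutes come from EEG/EMG under the actual treatments, so that concern does not apply. You need no further validation or correction.

1. Calculate total, NREM and REM sleep for each mouse in each recording week. Summarize the light phase, the dark phase and the whole day.

2. Estimate each drug's gain over vehicle. Treat the mouse as the experimental unit, either by averaging its recordings or by using a repeated-measures model. Check whether the gains persist through week six.

3. State how large a sleep difference between the drugs would matter. This margin should be small relative to the gain over vehicle and justified on biological grounds.

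4. Compare lemborexant directly with doxepin on total and NREM sleep. Accept the match if both confidence intervals lie within your margin. A nonsignificant difference with a wide interval leaves the question open.

5. Compare plaque area directly between the two drugs, again with a confidence interval, and show each against vehicle. Account for sex and cohort if your design includes them.

6. Write the conclusion that follows. If sleep matches and plaque area differs, say that sleep duration alone is insufficient to explain the difference. If sleep differs, or the interval is too wide to tell, keep duration among the possible explanations.

Equal minutes can still differ in depth or continuity, so a match would not prove that either drug acts independently of sleep. You can explore those possibilities through NREM delta power and bout lengths in the recordings you already have.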